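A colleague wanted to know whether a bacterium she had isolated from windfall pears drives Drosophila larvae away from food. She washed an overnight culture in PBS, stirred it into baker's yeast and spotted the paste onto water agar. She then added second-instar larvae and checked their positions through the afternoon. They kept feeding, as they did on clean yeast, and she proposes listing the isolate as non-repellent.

Repeat the test on LB agar, resting the paste there for 30 minutes before adding larvae. The plate is part of the stimulus. Even Erwinia carotovora Ecc15, which quickly repels larvae on nutrient agar, fails on water agar. Its stationary-phase cells apparently must resume metabolism, and yeast paste alone is insufficient. Whether the pear isolate shares this requirement is unknown, so run both substrates together, with Ecc15 and clean yeast as controls. Count departures for at least 2.5 hours, try longer exposures too, and restrict any negative verdict to those conditions.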